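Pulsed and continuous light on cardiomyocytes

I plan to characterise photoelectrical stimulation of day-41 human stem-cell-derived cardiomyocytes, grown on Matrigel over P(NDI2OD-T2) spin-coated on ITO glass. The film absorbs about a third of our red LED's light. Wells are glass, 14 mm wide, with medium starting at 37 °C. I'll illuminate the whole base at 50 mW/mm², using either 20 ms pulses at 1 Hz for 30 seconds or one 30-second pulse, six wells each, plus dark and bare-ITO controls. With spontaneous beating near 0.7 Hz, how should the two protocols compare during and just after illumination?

The continuous protocol will be dominated by heating. Expect beating to accelerate at first, then become irregular or stop, with slow recovery or permanent damage. The short pulses should leave the cells healthy. They may nudge the rate up or pace it at 1 Hz if the electrical coupling is strong enough, with a prompt return towards 0.7 Hz afterwards.

The base has an area of about 154 mm², so it receives 7.7 W and the film absorbs about 2.6 W, nearly all of which becomes heat. Thirty seconds deposits roughly 77 J, enough to warm 1 ml of medium by about 18 °C before losses. The glass takes up some, but the cells sit directly on the heat source, so they could plausibly reach 50 °C or more. That heat will linger after the light goes off.

The pulse train delivers one fiftieth as much, about 1.5 J. I estimate a transient of roughly 1 °C per pulse at the film and less than 1 °C of accumulated warming.

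Neither control reproduces this heating, because bare ITO absorbs little red light. A difference between protocols therefore cannot be assigned to photoelectrical stimulation. Measure the surface temperature in a cell-free coated well first, reduce the continuous intensity to around 1 mW/mm² to match the pulses' average power, and include an electrically insulated absorber with similar absorbance as a thermal control.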